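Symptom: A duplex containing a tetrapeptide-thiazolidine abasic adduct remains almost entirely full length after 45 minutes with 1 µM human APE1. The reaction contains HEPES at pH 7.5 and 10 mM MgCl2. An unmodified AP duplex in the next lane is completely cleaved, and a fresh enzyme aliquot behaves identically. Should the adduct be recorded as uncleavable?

Remedy: Change the buffer first. High magnesium suppresses incision of this adduct while sparing ordinary AP cleavage, so extra enzyme achieves little. Use pH 6.8 and 0.1 mM MgCl2, allowing for EDTA carryover. About 20 nM APE1 should saturate the reaction, but it is slow, so follow the adduct band for at least 40 minutes at 30°C against an enzyme-free control. Confirm with a 3′ label, looking for a peptide-bearing fragment that migrates behind the AP product. Record resistance only if both buffers fail despite excess enzyme and prolonged incubation.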